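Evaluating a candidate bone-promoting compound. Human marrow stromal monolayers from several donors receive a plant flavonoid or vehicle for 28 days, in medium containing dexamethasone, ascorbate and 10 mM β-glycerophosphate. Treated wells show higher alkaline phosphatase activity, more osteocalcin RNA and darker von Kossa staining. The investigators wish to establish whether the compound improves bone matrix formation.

The telling detail is that the compound raises the enzyme that liberates phosphate from β-glycerophosphate. Treated wells probably receive more phosphate, which can itself raise osteocalcin and darken the stain. Release also changes with donor, culture age and time since feeding.

Repeat both arms with 3 mM sodium phosphate instead, diluted a hundredfold from a sterile 0.3 M stock at pH 7.4. The gain is steadier exposure, and the mineral is not necessarily better than with 3 mM β-glycerophosphate. Avoid 10 mM sodium phosphate, which degrades mineral and suppresses collagen synthesis. For RNA, also run induced cultures with no phosphate supplement.

Judge deposits by composition, since precipitate can pass both staining and infrared inspection. Rinse and fix without phosphate buffers, then extract for two days at 37 °C in 1 M hydrochloric acid. Determine calcium by o-cresolphthalein complexone and phosphate by malachite green. Bone's molar ratio is about 1.63, and values approaching 1 suggest nonspecific deposition.

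Support for this approach is narrow and not unanimous. Verify that spent media from both arms contain similar phosphate.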